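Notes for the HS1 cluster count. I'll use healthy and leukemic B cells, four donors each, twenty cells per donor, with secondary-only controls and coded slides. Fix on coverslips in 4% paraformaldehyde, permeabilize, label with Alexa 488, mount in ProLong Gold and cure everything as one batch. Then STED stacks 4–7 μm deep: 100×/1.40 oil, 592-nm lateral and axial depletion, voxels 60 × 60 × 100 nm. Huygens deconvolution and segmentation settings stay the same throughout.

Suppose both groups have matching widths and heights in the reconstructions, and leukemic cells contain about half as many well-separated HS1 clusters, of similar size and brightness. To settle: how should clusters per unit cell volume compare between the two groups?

I'm dividing a count by a volume, so I want to see whether either could be distorted differently in the two groups. A cell roughly 7 μm wide and 5 μm high, treated as an ellipsoid, holds about 130 μm³. Matching widths and heights imply similar volumes for similarly shaped cells, provided the stacks include their tops.

Could the count saturate? The voxels sample STED resolution rather coarsely, so I'll allow each spot roughly 150 × 150 × 300 nm, or 0.007 μm³. An illustrative 500 clusters would fill only about 3% of the cell. Merging could hide half the leukemic clusters only with much heavier crowding, and it would produce larger, brighter objects. These are well separated and similar in size and brightness, so I can dismiss that.

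I also wonder about signal running out, since 40–70 planes under 592-nm depletion can bleach Alexa 488, and axial depletion deteriorates with depth. But equal heights mean similar exposure and optical paths. Losing half the clusters in just one group should also leave its surviving clusters dimmer, which isn't seen.

That leaves the denominator. ProLong Gold shrinks as it cures over a day or more and can flatten cells by roughly tens of percent. A shared 30% loss of height would inflate both densities about 1.4-fold and leave their ratio intact. To erase the difference, the leukemic cells would have to start at half the healthy volume and then shrink so much less that they ended up matching. For similar lymphocytes of equal width, cured together, I find that implausible.

I therefore expect the leukemic cells to have about half as many resolvable HS1 clusters per unit cell volume as the healthy cells. I'd report the absolute densities as values for fixed, mounted cells, since they probably exceed those in life, while the roughly twofold difference should hold.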